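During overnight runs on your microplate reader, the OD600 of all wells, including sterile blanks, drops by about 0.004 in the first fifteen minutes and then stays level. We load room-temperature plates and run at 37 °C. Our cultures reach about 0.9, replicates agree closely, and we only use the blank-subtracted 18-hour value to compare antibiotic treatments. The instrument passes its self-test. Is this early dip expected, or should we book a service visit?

Yes, a dip like that is expected, and you don't need a service visit. A small shift that affects every well, including the blanks, and ends within fifteen minutes fits the plate warming from room temperature to 37 °C. Slight fogging of the lid clearing, or small changes in the meniscus and bubbles, can easily account for 0.004.

It won't affect your comparison either. The shift is less than 0.5% of a reading of 0.9, it is over long before your endpoint, and subtracting blanks read at 18 hours removes it. Your close replicates and the passed self-test are consistent with a healthy instrument, so you can use your existing data and carry on with the same protocol.

If you later want to analyse lag times or very early growth, subtract the blanks at each time point, or prewarm the plate and lid for about fifteen minutes. Service would only be worth considering if the blanks began drifting or jumping throughout a run without contamination or evaporation to explain it, or if the self-test failed.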